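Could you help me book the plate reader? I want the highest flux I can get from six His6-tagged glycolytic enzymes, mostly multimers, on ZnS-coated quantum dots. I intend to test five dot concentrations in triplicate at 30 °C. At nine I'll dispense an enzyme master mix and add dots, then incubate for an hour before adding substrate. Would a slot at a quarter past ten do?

Your timetable depends on building the clusters in a single addition. Parts that attach fast and seldom let go probably keep the neighbours they first land beside, so the pipetting schedule can shape the product. With a master mix, nothing encourages consecutive enzymes to settle together. All fifteen wells could fall short of the attainable flux, and close replicates wouldn't reveal it.

Supplying the enzymes in reaction order can outperform a master mix, whereas supplying them backwards can do worse. Labs differ on the benefit, so schedule a pilot at one dot concentration first.

Add the six enzymes to buffered dots in pathway order, mixing gently and waiting 10 minutes after each. That takes an hour. Also try alternating a sixth of the dots with each enzyme, 10 minutes between additions, which takes about two hours and can raise flux further. Include premixed and dot-free controls at the same enzyme concentrations, all in triplicate, and stagger the starts so that they share the final hour of incubation. Book an unshaken read for noon, then schedule the titration around whichever assembly gives the most flux.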